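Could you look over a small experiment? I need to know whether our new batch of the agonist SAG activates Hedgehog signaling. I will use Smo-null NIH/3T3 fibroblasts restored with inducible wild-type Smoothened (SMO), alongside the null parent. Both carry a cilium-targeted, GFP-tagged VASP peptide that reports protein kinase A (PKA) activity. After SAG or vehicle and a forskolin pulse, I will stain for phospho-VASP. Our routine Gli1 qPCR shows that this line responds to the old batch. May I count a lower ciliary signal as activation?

The reporter measures phosphorylation in the cilium, so it speaks for transcription only where the two are known to move together. They come apart in the SMO mutant W622A/R632A/R633A, which lowers the signal without inducing Gli1. Your cells carry wild-type SMO, which responds to SAG with both changes, so your reading is sound.

1. Without SAG, titrate forskolin to an intermediate response, and confirm that the PKA inhibitor H89 blocks it.
2. Treat both lines with vehicle, old SAG or new SAG. Using 100 nM SAG for 24 hours, followed by 100 nM forskolin for 15 minutes, works.
3. Outline cilia on GFP, subtract the surrounding background in each channel, and divide phospho-VASP by GFP.
4. Confirm that the old batch separates wild type from null. If it doesn't, fix the assay before judging the new one.

Reporter results differ between labs, so check that the old batch's signal drop matches the Gli1 response you already have on record. Then go ahead, and accept the new batch as active if it lowers the signal in wild type relative to vehicle and null cells.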